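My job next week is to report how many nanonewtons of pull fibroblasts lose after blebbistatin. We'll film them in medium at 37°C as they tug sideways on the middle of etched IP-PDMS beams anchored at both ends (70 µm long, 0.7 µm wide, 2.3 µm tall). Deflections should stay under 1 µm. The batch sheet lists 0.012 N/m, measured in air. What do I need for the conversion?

I need the immersed stiffness. These beams measure about six times softer in liquid, so the sheet would inflate every force, and the drop in nanonewtons, about sixfold. Models won't rescue me, as they run three to eight times low.

I'll push matching beams sideways at midspan by atomic force microscopy in warm medium. Dividing the force curve's slope on rigid substrate by its slope on the beam gives S, and k = k_c/[(S − 1)cos²θ] for cantilever stiffness k_c and tilt θ. I'll report that k times each cell's change in deflection.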